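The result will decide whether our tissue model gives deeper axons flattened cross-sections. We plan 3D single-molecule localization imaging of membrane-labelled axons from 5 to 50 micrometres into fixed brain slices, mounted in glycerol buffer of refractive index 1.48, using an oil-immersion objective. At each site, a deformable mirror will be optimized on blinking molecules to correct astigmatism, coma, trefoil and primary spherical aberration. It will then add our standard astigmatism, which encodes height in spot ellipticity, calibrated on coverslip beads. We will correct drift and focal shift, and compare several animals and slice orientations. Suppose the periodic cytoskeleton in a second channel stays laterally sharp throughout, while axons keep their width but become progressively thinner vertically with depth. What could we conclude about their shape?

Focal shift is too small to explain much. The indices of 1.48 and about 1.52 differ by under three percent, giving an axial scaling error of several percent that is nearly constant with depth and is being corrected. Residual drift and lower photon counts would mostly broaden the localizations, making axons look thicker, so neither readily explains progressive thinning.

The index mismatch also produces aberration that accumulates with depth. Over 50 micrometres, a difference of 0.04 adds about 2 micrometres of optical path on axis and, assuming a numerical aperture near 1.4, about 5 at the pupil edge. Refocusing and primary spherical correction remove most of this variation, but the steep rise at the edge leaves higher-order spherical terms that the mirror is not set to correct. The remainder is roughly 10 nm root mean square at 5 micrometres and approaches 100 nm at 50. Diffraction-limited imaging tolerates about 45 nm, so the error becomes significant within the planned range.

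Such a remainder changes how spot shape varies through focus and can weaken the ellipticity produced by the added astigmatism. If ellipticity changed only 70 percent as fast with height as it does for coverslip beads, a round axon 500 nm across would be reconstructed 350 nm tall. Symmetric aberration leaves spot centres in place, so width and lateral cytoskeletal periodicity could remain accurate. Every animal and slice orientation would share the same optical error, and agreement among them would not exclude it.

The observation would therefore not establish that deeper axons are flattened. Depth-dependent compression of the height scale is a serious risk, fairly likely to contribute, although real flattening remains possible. Could the heights simply be rescaled? At 70 percent of the original slope, doing so would enlarge their random errors by about 1.4 times. At 20 percent, an illustrative 50 nm uncertainty would become 250 nm, half the axon's diameter. A corrected curve removes bias but cannot supply missing sensitivity.

Those percentages are only examples, and the wavefront estimate does not settle which applies. The rest comes from a small body of experimental data, which suggests that spots at these depths can become too round for neighbouring focal planes to be joined. Applying more astigmatism deeper down counteracts this. Stepping an embedded bead through focus at 50 micrometres would expose the weakness.

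No shape conclusion should enter the model yet. Model the point spread function with its residual aberrations, tabulate the astigmatism needed to hold the calibration curve constant, and record the axons using those settings. Check beforehand that embedded beads report known displacements after focal-shift correction. Recovery of the height signal is likely across this range, while the true cross-section remains open.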